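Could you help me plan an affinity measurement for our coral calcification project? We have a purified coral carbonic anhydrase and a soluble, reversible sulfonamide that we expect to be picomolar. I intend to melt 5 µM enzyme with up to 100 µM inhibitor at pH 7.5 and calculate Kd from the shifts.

Watch for Tm stalling at 1:1, which whole-curve fitting misreads as weaker affinity. Some picomolar sulfonamides do this with carbonic anhydrase IX, but your coral enzyme needs its own validation.

If yours stalls while a weaker reversible control keeps rising, draw the depletion model through just the 0 and 5 µM points for an interim Kd. Reduce pH until the entire series fits, using a fresh inhibitor-free Tm. Multiply each Kd by its deprotonated sulfonamide and protonated zinc-water fractions, using your own system's pKa values. Accept agreement within about twofold, and otherwise measure affinity independently.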